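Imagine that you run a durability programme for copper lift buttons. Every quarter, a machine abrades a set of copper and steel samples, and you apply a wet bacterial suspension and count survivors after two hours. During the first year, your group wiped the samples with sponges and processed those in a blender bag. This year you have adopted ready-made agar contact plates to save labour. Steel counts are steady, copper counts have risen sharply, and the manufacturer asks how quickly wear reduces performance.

Before you draw a wear curve, notice that your sampler changed along with the age of the metal. You might feel protected by that steady steel control, but steel cannot reveal this problem. On copper, pressing gel onto the surface can give you a hundred to a thousand times the colonies that wiping does. Our best explanation, and it remains an inference, is that copper leaves injured cells which recover on agar but die in the sponge and blender. You could get that whole rise with no wear effect at all.

So take new copper, worn copper and steel, and sample separate, equal areas both ways, holding exposure, medium and incubation constant. For each surface, subtract the mean log10 sponge count from the mean log10 contact count. Whatever exceeds the steel difference is your estimate of the copper-specific gap. Culture all the liquid, and remember that blanks only give you a minimum gap.

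Then calculate mean log10 steel count minus mean log10 copper count within each method. Blame wear only if that reduction shrinks from new to worn copper with the sampler held fixed.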